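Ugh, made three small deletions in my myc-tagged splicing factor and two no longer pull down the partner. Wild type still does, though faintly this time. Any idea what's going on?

The two deletions may well disrupt binding, but with wild type faint, a modest drop could put them below detection. I wouldn't call them negative yet.

Check the inputs and reprobe the IP lanes for myc. If wild type bait or partner input is lower than usual, suspect transfection, extraction or beads. If only those two mutants are low, they are probably poorly expressed or unstable, so adjust the DNA to match levels. If everything is there, suspect harsher washes or a changed buffer for the weak wild type.

Next, stain for myc. Small deletions can remove an NLS or part of an RS domain, keeping the protein away from its partner. If they're cytoplasmic, add an SV40 NLS and retest. Rescue leaves a deleted basic motif's binding role open, since the added NLS might bind in its place. For a classical K(K/R)X(K/R) motif, change only X, with no added NLS, and look for lost binding while the protein stays nuclear.

Repeat with two or three times the lysate, fresh protease and phosphatase inhibitors, washes at 150 mM salt and an empty vector control. Split the wild type sample with and without RNase A, since splicing factors often associate through RNA, and variable degradation could explain the faint band.

If wild type comes back strong and both mutants are nuclear and equally recovered but still negative, those regions are needed. Surface point mutations will then help separate a contact site from misfolding.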